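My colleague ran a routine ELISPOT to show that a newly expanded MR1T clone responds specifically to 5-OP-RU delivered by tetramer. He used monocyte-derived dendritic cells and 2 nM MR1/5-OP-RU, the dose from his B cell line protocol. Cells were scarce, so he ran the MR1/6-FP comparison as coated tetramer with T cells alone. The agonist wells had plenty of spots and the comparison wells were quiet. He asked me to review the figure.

The figure does not yet establish specificity, because the control never encountered dendritic cells. Quiet coated wells show that the clone does not respond directly to MR1/6-FP. The same reagent can provoke IFN-γ when supplied to dendritic cells at high concentration, so some of his spots might have appeared with either ligand.

The borrowed dose adds to the concern. Dendritic cells support half-maximal responses at around a picomolar or less, several hundredfold below what cell lines need. At 2 nM he is probably far along the agonist plateau, where extra reagent adds little specific signal and the control may start to climb.

I recommend repeating the assay with both tetramers in solution, diluted in parallel from 2 nM to 0.002 pM, always with dendritic cells and the clone. Wells containing both cells without tetramer should supply the background. He should display the whole 6-FP curve and base his claim on a dose where it remains at background and 5-OP-RU is clearly active but unsaturated. The upturn has been characterized in only one clone, so this titration must settle whether his shows it.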